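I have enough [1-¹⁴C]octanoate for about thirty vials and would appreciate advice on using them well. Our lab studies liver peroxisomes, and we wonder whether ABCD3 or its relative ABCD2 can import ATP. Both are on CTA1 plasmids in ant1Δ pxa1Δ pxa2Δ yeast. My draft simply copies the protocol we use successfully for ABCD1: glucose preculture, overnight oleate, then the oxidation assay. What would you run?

Spend most of your vials on cells grown on ethanol with no added fatty acid. Both of your transporters readily accept oleoyl-CoA, which apparently crowds out ATP, so your draft could make both look inactive. It succeeds with ABCD1 because that protein prefers longer chains.

1. Keep the selective 0.5% glucose preculture, allowing at least 24 hours.
2. Grow ABCD2, ABCD3 and vector cultures overnight at 28°C in 2% ethanol medium. Leave out Tween 80 too, as it contains esterified oleate. The cells will still oxidize enough octanoate to measure.
3. Wash and resuspend in 9 g/L NaCl at an OD600 of 1. Dilute tenfold into saline with 50 mM MES, pH 6, and 10 µM labelled octanoate.
4. Incubate sealed for one hour at 28°C, stop with perchloric acid, and collect CO₂ in NaOH overnight.
5. Sum labelled CO₂ and acid-soluble products, express this per cell per hour, and compare with vector.

Use the remaining vials for matching cultures supplemented with oleate. Competition is unproven biochemically, but smaller gains there would support it. Confirm positives with peroxisomal ATeam, because CoA supply also affects oxidation.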